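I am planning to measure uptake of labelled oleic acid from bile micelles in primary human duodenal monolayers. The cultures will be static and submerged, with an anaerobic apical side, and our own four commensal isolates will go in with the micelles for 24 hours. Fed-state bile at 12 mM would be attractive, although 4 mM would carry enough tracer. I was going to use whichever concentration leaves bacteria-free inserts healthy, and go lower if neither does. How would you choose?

Start at 4 mM and judge it with your isolates present. In cultures like these, that dose alone kills most cells and commensals alone breach the barrier, yet together they can leave it intact. Expect 12 mM to fail even with bacteria. Your isolates and micelles could behave differently, so compare 0 and 4 mM, with and without bacteria, in triplicate on one apically anaerobic plate. Check live/dead staining and Lucifer Yellow permeability at 24 hours. If combined wells do worse than wells with neither, titrate with bacteria included. If they match, use 4 mM, whatever happens to the single-ingredient controls.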